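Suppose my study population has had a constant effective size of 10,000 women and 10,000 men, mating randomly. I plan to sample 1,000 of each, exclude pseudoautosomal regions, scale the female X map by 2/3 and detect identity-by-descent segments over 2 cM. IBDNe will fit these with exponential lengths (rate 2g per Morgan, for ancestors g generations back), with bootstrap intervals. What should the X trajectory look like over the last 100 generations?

The expected level follows from the X effective size, 9NfNm/(2Nf + 4Nm), which is 15,000 for 10,000 of each sex. Two thirds of the meioses along an X lineage occur in females, so the scaled map gives the correct average recombination rate.

One possible objection is that the number of female meioses varies between lineages, making segment lengths a mixture of exponentials. That variation is tightly constrained, however, because a male always receives his X from a female. For an ancestor 50 generations back, the 100 connecting meioses include about 67 female ones, with a standard deviation of roughly 3. At the 2 cM threshold, equivalent to 3 cM on the female map, this changes the probability of an unbroken segment by well under 1%. The approximation is poorer in the first few generations, but those contribute few segments.

A single chromosome also supplies limited information, which mainly adds noise. Bootstrapping requires dividing it into several regions.

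The trajectory should therefore be approximately flat at 15,000, three quarters of the autosomal 20,000, provided each male is counted as one haplotype. Some wobble and wider intervals are expected in the most recent generations and towards generation 100, without a systematic trend.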